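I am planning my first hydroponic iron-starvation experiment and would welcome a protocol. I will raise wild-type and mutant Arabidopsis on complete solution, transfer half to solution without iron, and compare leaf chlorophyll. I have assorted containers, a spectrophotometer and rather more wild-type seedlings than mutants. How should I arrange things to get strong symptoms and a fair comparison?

Your most important choice is the volume of solution per plant. Iron-starved roots induce IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. The buildup of these metals appears to worsen yellowing. Packing containers to exhaust residual iron therefore weakens symptoms, and your more numerous wild type could look tolerant just from being crowded.

1. Work out each metal's supply per plant as concentration × solution volume ÷ plant number.
2. Allow one plant per 400 ml for the strongest symptoms, adding containers for replication. One per 100 ml still yellows clearly. Use the same allowance for both genotypes and all controls.
3. At about three weeks of age, withdraw iron for about ten days. Retain normal Hoagland manganese and zinc, since diluting both relieves chlorosis.
4. Supply enough sulphate, because sulphur shortage can dampen the iron-uptake response and the yellowing.
5. Change all solutions on one schedule. The effect of renewal is untested, but skipping changes to deplete iron may deplete manganese and zinc too.
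6. Punch discs from young leaves formed during treatment, including those of iron-supplied controls, and extract them in pure acetone in darkness.
7. Read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by extract volume and divide by total disc area.
8. If symptoms are faint, recheck density and measure leaf manganese, zinc and iron before suspecting contamination. Greener leaves do not necessarily hold more iron.

The evidence is limited to one accession under short days and does not cover volumes above 400 ml per plant. Other metals or other effects of crowding may contribute, so pilot a few densities and let measured chlorophyll decide.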